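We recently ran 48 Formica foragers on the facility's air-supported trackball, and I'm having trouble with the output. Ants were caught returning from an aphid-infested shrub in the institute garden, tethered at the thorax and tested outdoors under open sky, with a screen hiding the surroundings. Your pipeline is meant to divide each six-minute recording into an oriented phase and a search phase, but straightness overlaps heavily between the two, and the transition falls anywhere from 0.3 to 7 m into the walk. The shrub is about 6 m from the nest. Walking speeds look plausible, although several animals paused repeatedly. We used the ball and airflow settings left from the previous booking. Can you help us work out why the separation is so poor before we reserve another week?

I'd suspect the inherited ball and airflow settings first. A ball that is too heavy or poorly floated can allow plausible forward speeds while resisting turns, blurring the difference between runs and searches. Use the lightest suitable ball, adjust the air until it spins freely without jitter, and set tether height for a natural stance. Check calibration with known rotations about each axis, including yaw if the tether is rigid.

The ants may also lack a sharp transition. Formica on established aphid routes rely heavily on views, and with those screened off may run only part of the 6 m. Release ten on unfamiliar level ground with the surroundings hidden. Clear runs followed by loops implicate the rig, while equally variable runs point to biology.

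Pauses could also be fooling the segmentation, because stationary jitter looks like turning. You can test that today by removing stops, resampling at 1 to 2 cm steps and calculating straightness over roughly 50 cm windows. Compare the resulting transitions with a dozen tracks marked by eye.

Hold off on the full week until a half-day pilot works, using replete ants with the sun visible. If there are no distinct phases even on the ground, analyse homeward orientation against distance walked, which may also rescue your existing 48 recordings.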